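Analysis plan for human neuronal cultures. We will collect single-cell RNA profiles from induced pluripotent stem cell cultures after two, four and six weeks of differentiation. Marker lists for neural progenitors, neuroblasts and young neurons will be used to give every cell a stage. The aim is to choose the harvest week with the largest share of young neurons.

A quick tally of top Seurat scores could merge stages and misplace the harvest, since some differentiation signatures score high whatever a cell's identity. The cause in neurons remains unsettled, but Adjusted Neighborhood Scoring (ANS) labels them more accurately.

We will pool all weeks and exclude markers among the 50 most expressed genes. Every other marker will receive 100 controls matched to its mean expression. A cell's score will be its average marker-minus-control difference. We will assign stages by the largest ANS score and choose the harvest from those proportions.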